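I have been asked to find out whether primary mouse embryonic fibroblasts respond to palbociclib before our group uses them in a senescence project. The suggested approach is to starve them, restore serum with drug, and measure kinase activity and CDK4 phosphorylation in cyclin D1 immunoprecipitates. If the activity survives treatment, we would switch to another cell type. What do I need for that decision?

I shouldn't reject these cells on that assay. In human HCT116 K7AS cells, palbociclib leaves cyclin D1 pull-downs active and T172-phosphorylated while reducing both signals in p21 pull-downs. That recurs reliably, albeit on blots with no numbers attached. I can't assume mouse fibroblasts behave alike, so I'll check.

I'll compare vehicle with 250 nM drug at 5 hours, run both pull-downs, and log phosphorylation and activity separately for each. To judge inhibition, I'll blot lysate for pRb phosphorylated at the mouse equivalent of T826. Even the human dose response is little more than anecdote, so I need to see a serum-induced increase over starved cells and a decrease with drug.

Why would cyclin D1 complexes stay active? The likeliest explanation is that the active ones no longer carry p21, whereas those still carrying it lose activation as p21 S130 phosphorylation drops.

If phospho-pRb stays high, I'll revisit dose and timing before blaming the cells. If it drops, I'll keep the fibroblasts and that dose, whatever activity the cyclin D1 beads retain.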